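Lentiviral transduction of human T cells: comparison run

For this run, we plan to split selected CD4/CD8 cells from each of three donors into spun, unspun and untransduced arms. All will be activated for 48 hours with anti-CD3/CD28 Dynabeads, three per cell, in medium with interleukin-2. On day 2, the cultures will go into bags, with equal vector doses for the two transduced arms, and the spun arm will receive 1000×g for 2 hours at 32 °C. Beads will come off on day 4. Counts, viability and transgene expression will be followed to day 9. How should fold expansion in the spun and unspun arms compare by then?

My first thought is that the beads are still attached during the spin, and they are denser than the cells, so I want to know how hard they press. A 4.5 µm bead has a volume of about 50 femtolitres and exceeds the medium's density by roughly 0.5 g/mL. At 1000×g, that gives about a quarter of a nanonewton per bead, or under a nanonewton for three. Spread over several to tens of square micrometres, that is roughly tens of pascals, perhaps a hundred. I would expect some indentation, but it is comparable to the forces T cells themselves exert on activating surfaces, and rupture should take considerably more. A bag also spreads the cells in a shallow layer, so there is little weight piled above them.

Next I wonder about two hours at 32 °C outside the incubator. That could pause growth briefly, but activated T cells routinely tolerate these conditions. With doubling taking roughly a day, even two hours of complete arrest would cost only about 6% of the final yield. To halve the yield, the spin would have to kill half the cells or cost a whole division, and neither the bead load nor the cooling looks close to that.

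I also consider whether better vector delivery could slow the spun cells. That would require a burdensome transgene or a toxic vector dose, and nothing here suggests either. The untransduced arm would help reveal it.

I therefore expect similar fold expansion in the spun and unspun arms by day 9, with comparable viability and more variation between donors than between those arms. Any small dip after spinning should be hard to see by then. The likelier difference is a higher transgene-positive fraction in the spun arm, if the vector dose is not already saturating. I would keep the beads on until day 4 as planned.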